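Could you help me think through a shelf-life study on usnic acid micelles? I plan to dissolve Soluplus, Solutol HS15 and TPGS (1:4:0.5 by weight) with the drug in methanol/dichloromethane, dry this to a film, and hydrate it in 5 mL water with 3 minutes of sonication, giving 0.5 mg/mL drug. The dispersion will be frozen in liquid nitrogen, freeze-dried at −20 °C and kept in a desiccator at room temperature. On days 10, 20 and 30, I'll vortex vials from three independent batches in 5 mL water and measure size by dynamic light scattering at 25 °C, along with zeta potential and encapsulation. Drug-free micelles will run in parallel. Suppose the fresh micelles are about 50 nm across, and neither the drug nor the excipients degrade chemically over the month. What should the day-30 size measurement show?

The day-30 samples should measure close to the fresh ones, at roughly 50 nm, with one main peak and perhaps a shift of a few nanometres or slightly higher polydispersity.

The step that gives me pause is freeze-drying without a cryoprotectant, since it can irreversibly fuse liposomes and solid nanoparticles. For that to matter here, though, the size would have to depend on a structure that cannot rebuild itself. Your excipients are water-soluble amphiphiles that assemble spontaneously above their critical micelle concentrations, and nearly three quarters of the blend is Solutol, a small surfactant that redissolves readily. You make the micelles from a dry film in the first place. The dried product may look waxy or collapsed, but adding back the same 5 mL restores the composition and concentration that largely set micelle size. Vortexing should be enough to disperse this porous or soft material.

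Storage adds little reason for change. The components remain chemically intact, the desiccator limits the moisture that would encourage drug crystallisation, and Soluplus helps keep poorly soluble drugs dispersed. Your encapsulation measurements and drug-free controls already cover any loss of drug from the cores.

Let each vial dissolve fully, allow the foam to settle and equilibrate it at 25 °C before reading. Report the mean diameter and polydispersity across the three batches beside the fresh values. I would expect an essentially flat line through days 10, 20 and 30.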